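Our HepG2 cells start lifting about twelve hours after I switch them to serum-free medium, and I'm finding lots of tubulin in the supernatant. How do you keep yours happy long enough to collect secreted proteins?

I'd coat the plates with collagen I and shorten the collection. Serum supplies attachment factors, and HepG2 cells often lose their grip without it, especially after repeated washes. The tubulin most likely comes from detached or lysed cells.

For the next attempt:

- Coat at 5 to 10 µg/cm², seed a well-dispersed suspension, and allow 48 hours in complete medium. Switch at 70 to 80% confluence, since crowded clumps peel off easily.
- Wash gently two or three times with warm serum-free medium. Calcium-free PBS loosens the cells.
- Collect in DMEM/F-12 or your usual base with glutamine, pyruvate and nonessential amino acids, using 6 to 8 mL per 10 cm dish.
- Harvest at 6 to 8 hours, which is usually enough for abundant secreted proteins.
- Spin at 300 g for 5 minutes, then spin the supernatant at 2,000 g for 10 minutes. Do this before freezing, or floating cells will burst into your sample.
- Add protease inhibitors and concentrate with a 3 or 10 kDa spin filter.

To find your limit, compare coated and uncoated wells at 6, 12 and 24 hours, checking attachment, LDH release and your protein. Take the longest collection with viability around 95% or better, which is often 24 hours on collagen. A trace of tubulin is normal even then.

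If they stay attached but still leak, add insulin, transferrin and selenium, provided insulin won't confound your experiment and the transferrin won't trouble your mass spec. If they still lift, or look poor in serum too, test for mycoplasma and thaw an earlier passage.

For a scarce protein, pool short collections from several dishes. You can also fall back on 0.5 to 1% serum for an ELISA or immunoprecipitation, although the albumin will distort gels of concentrated medium.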